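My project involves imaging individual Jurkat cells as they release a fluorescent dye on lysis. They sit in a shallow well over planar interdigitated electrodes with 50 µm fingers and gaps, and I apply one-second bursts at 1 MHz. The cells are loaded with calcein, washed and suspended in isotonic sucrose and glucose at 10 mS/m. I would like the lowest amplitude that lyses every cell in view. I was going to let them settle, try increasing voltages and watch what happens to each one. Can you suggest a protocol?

Watching settled cells is the right approach here. It goes wrong in saline, where negative dielectrophoresis at 1 MHz pushes cells onto the weak-field electrode centres and flow is needed to carry them over the edges. At 10 mS/m, your medium is far less conductive than the cytoplasm, so intact cells experience positive dielectrophoresis at this frequency. They are drawn to the edges, where the field is strongest.

1. Prepare the suspension shortly before use and record its conductivity, since ions leak from cells over time. Keep it sparse enough to distinguish individuals.
2. Load a fixed volume and allow the same settling time on each occasion. Choose a field within the array that covers several fingers.
3. Take bright-field and fluorescence images, and count the intact, dye-filled cells.
4. Image one loading with the power off to measure bleaching and spontaneous leakage.
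5. Find the approximate range by starting at a low amplitude and raising it about 2 V per burst, with pauses for cooling. Keep each burst at one second.
6. Score at a fixed delay after each burst. Require both dye loss and visible loss of cell integrity, because temporary pores can also release calcein.
7. Refine the range in roughly 1 V steps, using fresh cells for every setting. This prevents earlier damage and ions from lysed cells from affecting the next measurement.
8. Track the temperature near the array, and discard runs with substantial warming.
9. Repeat the lowest fully effective setting, and the one below it, with independent cell preparations.

Use the lowest amplitude that consistently lyses all the cells you counted. Report it with the frequency, burst length, conductivity, electrode dimensions and number of cells scored. Because you will have measured it under the same conditions as your imaging experiment, you can apply it directly.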